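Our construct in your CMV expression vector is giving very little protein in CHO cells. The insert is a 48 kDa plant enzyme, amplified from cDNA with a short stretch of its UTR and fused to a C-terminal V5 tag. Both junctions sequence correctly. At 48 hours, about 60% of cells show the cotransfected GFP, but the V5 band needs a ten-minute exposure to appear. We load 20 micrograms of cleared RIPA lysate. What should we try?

The first thing to try is replacing the plant UTR with a mammalian Kozak sequence directly at the start codon. Plant leaders can initiate poorly in CHO cells or contain upstream ATGs, and your GFP shows that transfection is adequate. Sequence the whole plasmid too, since junction reads can miss internal errors.

While recloning, run these checks alongside a known V5-tagged protein to confirm that detection works:

- Boil the RIPA pellet in SDS sample buffer, sonicate it and load an equivalent fraction beside the supernatant. A strong band means insoluble protein, which may improve at 30 to 32°C.
- Treat with 10 µM MG132 for four to six hours. A stronger band suggests degradation, so try the lower temperature or a stabilizing fusion partner.
- Check for targeting peptides. Remove a predicted chloroplast transit peptide, which can impair folding here. If there is a secretory signal, blot the medium, and if the C-terminus is processed, move the tag.

If those are uninformative and the Kozak change doesn't help, order a CHO codon-optimized gene with cryptic splice and polyadenylation sites removed, as plant coding sequences can be misprocessed in mammalian cells. If time matters more than cost, order it now with the Kozak included. Keep GFP to about a tenth of the transfected DNA so it competes less with your construct.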